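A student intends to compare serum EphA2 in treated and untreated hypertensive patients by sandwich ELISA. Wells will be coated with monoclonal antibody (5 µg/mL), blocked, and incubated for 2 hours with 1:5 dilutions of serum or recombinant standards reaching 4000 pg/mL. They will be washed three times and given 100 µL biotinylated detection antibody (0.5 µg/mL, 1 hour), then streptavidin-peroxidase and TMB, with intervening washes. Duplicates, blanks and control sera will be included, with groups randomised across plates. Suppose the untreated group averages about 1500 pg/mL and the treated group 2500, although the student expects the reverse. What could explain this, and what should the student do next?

Let's imagine the ranking is wrong even though the blanks and control sera passed, and work backwards. Could the untreated samples contain so much EphA2 that they read low? That hook effect arises when free antigen soaks up detection antibody. Here we wash three times before adding the detector, so excess antigen is gone, and saturated capture antibody gives a plateau. We also add 50 ng of detector, against roughly 0.4 ng of antigen in 100 µL of a 4000 pg/mL standard. If the reported means are dilution-corrected, the wells contain only 300 and 500 pg/mL. A hook is not a credible explanation.

What else would control sera miss? Individual patients may have heterophilic antibodies or rheumatoid factor that bridge the two assay antibodies. To explain our result, these would need to add about 1000 pg/mL on average, selectively in treated patients. A few extreme samples could do that, but we would see them in the individual values. A broad shift from this cause is unlikely.

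Finally, we randomised plate positions, but patients were presumably not randomised to treatment. Treated patients may be older, have longer-standing disease or have poorer kidney function. Those differences could plausibly raise a circulating receptor fragment, changing the explanation while leaving the measurement correct.

So we should accept that serum EphA2 is probably about 1.7 times higher in the treated group. The student should plot individual values, check dilution linearity on a few sera, and examine age, kidney function, blood pressure and drug class. Paired samples before and after starting treatment would better test whether treatment causes the rise.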